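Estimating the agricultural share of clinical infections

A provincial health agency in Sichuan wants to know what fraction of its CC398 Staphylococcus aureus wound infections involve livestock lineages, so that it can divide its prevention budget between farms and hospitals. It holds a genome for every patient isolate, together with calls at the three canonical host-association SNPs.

Counting livestock SNP calls can understate this fraction, because China has a separate animal-adapted clade, including pig MRSA, that types as human. Build a recombination-masked core-genome tree with international references, local human isolates and, crucially, Chinese animal genomes, including methicillin-susceptible ones. Recognise the regional clade by supported clustering with animal isolates, corroborated by missing immune evasion genes and farm markers such as tet(L) rather than tet(M). Then add the classic and regional livestock cases and divide by all CC398 cases, reporting unresolved placements separately. This fraction measures ancestry and does not prove animal exposure.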